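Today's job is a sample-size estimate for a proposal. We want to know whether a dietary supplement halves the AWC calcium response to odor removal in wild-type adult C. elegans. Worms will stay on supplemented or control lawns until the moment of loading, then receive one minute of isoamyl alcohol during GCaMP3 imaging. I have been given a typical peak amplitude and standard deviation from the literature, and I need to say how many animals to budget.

Before using that amplitude, I have to ask whether our controls will respond. They come straight from food, so I should expect mean ΔF/F₀ near zero. Discounting the literature peak would still assume a signal we may not have, and more animals cannot reveal the halving of an absent response.

I will budget a pilot first, particularly since labs' findings on feeding are mixed. Separate groups of at least ten worms will spend 0, 15, 30, 60 or 120 minutes off food. I will calculate (F − F₀)/F₀ from a fixed baseline, compare peaks with buffer-only switches, and record without odor to catch starvation-related spontaneous activity.

Both arms will then use the shortest reliable interval, including chip time. From that condition I will take the standard deviation σ and set δ to half the mean response above buffer. For 80% power at two-sided 5% significance, I need roughly n = 16σ²/δ² per arm.

The proposal must also say that we are testing the supplement's effect after food withdrawal.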